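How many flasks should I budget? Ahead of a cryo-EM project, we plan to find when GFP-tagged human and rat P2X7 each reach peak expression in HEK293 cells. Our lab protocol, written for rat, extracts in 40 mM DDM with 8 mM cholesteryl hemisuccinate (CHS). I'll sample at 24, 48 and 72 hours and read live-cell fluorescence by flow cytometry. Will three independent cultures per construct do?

Best answer: Two orthologs under one lab protocol made me pause, since a common treatment can handicap whichever candidate it wasn't developed for. In yeast cell-free synthesis, for instance, desalting the extract makes a sugar-based energy source look inferior, probably by removing small molecules that it needs.

The P2X7 version arises during detergent extraction. The human receptor needs about 17 mM CHS, and at 8 mM its cytoplasmic domains are weak or absent in the map. But that requires taking the protein out of its membrane, and you are measuring living cells. None of your samples will meet the extraction buffer, so its composition cannot move either expression peak.

Six flasks is a sensible design. Sample each at all three times, gate on live single cells as usual, and choose each construct's harvest time from its own curve.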